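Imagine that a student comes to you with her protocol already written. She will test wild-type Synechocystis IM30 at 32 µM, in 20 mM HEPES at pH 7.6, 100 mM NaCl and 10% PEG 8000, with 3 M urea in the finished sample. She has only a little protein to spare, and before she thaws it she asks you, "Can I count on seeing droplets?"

Tell her yes. With this protein and this recipe, the switch is established. Left as barrels, IM30 makes irregular aggregates in PEG and salt, whereas 3 M urea largely breaks up the barrels and gives spherical droplets. Whether those spheres are liquid remains open, but she asked only about their appearance. Cloudiness cannot distinguish the two products, so she should inspect them by differential interference contrast at fifteen minutes, beside a urea-free sample and the assembly-defective mutant IM30*, also without urea. Have her thaw the protein and go ahead.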